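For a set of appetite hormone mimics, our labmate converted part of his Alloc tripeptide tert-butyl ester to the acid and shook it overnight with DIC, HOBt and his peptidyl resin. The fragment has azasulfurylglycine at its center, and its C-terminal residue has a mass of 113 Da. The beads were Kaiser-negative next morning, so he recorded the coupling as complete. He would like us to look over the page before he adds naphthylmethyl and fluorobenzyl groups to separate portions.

Recording this as complete could mean labeling a largely truncated peptide as full length. His acid was activated with its sulfonyl-bound hydrazide NH exposed, and such fragments can donate their N-terminal residue while shedding the other two. Either outcome consumes the amine, so the bead color settles nothing.

He should cleave a pinch of resin for LC-MS and seek an Alloc-bearing species 207 Da below the intended intermediate, that is, 94 plus 113. It may well dominate, though its share is uncertain outside the one peptide family in which this is known. Alkylation cannot repair those chains.

If they are abundant, he should restart with fresh resin and install Fmoc on that nitrogen in his remaining ester. This takes 1.2 equivalents of Fmoc-OSu and 1.4 equivalents of sodium carbonate in aqueous dioxane, with one hour on ice followed by eighteen at room temperature. He can then purify, remove the tert-butyl group with TFA/dichloromethane and repeat his coupling. After a mass check and acetic anhydride capping, piperidine will free the nitrogen for his two side chains without disturbing Alloc.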